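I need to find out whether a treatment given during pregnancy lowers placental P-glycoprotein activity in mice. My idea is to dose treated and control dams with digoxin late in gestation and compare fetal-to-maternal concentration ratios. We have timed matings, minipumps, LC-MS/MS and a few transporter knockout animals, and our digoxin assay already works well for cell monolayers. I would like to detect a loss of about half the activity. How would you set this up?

The most important change is to use paclitaxel as your probe. The mouse placenta has two syncytial layers, and P-glycoprotein (P-gp) sits between them, on the apical membrane of the fetal-side layer. Gap junctions link the two cytoplasms. Digoxin is narrow and crosses membranes poorly, so it appears to take the junctions and miss the pump. Success in monolayers cannot reveal this, and you could wrongly conclude that your treatment does nothing.

1. If paclitaxel is unsuitable, look for a substrate with high passive permeability and a minimal projection diameter above the roughly 1.4 nm pore. Do not select by molecular weight.

2. Calculate the expected fold change as R/[1 + a(R − 1)], where R is the knockout-to-wild-type ratio from steady-state plasma data and a is the fraction of activity left. At day 17.5, halving activity should raise the paclitaxel ratio by about three quarters, but the digoxin ratio by under a fifth.

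3. Start with about 3 µg/h subcutaneously for 48 hours, verify a plateau, and collect maternal and fetal plasma. A bolus reflects transfer rate, and whole fetuses bring in their own P-gp. Aim to quantify 0.2 ng/mL, since normal fetal levels are only a few percent of maternal levels at most.

4. Measure unbound fractions by equilibrium dialysis in every group. Multiply each total ratio by the fetal unbound fraction divided by the maternal one, expecting a correction near threefold. Match gestational ages, because fetal albumin roughly triples between days 15.5 and 17.5.

5. Include your knockouts or an inhibitor control, and quantify MDR1A and MDR1B in the labyrinth. An unbound ratio below one does not establish P-gp activity, as it can persist without the transporter.

The bypass is inferred from limited evidence, so check any substitute probe in your knockouts. Do not carry these effect sizes over to humans.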